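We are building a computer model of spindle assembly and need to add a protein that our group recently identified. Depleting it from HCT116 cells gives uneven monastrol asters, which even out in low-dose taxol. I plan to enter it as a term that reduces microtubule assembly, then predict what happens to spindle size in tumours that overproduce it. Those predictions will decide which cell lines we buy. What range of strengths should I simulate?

Measure the sign of that term first. Compare spindle regrowth in depleted and control cells after an hour on ice, including time zero, and test whether purified protein increases or decreases tubulin polymerisation. Set the sign when both agree, and simulate both possibilities meanwhile.

Your asters establish only a role in spindle microtubule dynamics. Taxol-correctable unevenness can also follow loss of an assembly promoter, which could invert your tumour predictions. Experience differs among labs and this may not extend to HCT116, so run the checks before ordering cells.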